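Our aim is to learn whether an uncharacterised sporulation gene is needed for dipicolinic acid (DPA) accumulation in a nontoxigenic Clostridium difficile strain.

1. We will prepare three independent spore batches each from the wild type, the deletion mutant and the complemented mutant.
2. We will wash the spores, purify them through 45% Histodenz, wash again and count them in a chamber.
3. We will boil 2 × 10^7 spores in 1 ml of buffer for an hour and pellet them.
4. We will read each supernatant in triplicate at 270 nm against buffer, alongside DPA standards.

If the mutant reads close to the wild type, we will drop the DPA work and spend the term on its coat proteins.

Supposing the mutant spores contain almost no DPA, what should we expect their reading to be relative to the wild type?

The wild type signal here looks small to me. A spore holds something like 0.1 to 0.2 pg of DPA, so 2 × 10^7 spores in 1 ml give about 12 to 25 micromolar. With an extinction coefficient of roughly 4,000 to 5,000 per molar per centimetre, I expect an absorbance of only 0.05 to 0.1 from DPA. The mutant will read near zero only if everything else in the supernatant absorbs much less than that.

An hour of boiling will release other things. Protein worries me little, since even a few micrograms per ml would add only thousandths. Nucleic acids and nucleotides absorb about as strongly as DPA by weight, however, so a microgram of leaked material would add around 0.02. That could lift an empty mutant to a noticeable fraction of the wild type.

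Then I come to the Histodenz. At 45% it is about 0.55 molar, and it is an iodinated aromatic compound whose strong ultraviolet band extends to 270 nm. I would put the undiluted solution's absorbance there in the thousands, so carrying just one part in 100,000 into the final sample could rival the DPA. Thorough washing can beat that dilution for free liquid, but I cannot assume it for material held in the pellet or the spores' outer layers and released on boiling. A mutant with an altered coat might also retain a different amount.

The controls do not remove this risk. The buffer blank and standards contain neither spore extract nor Histodenz, and triplicate readings simply repeat the same background. Complementation helps explain a difference, but cannot expose one that has been masked. Chamber counting errors of 10 to 20% would blur the comparison further, though they could not hide a complete loss by themselves.

So I would expect a mutant with almost no DPA to give a substantial fraction of the wild type reading, and possibly nearly the same reading if carryover dominates. I am fairly sure zero is the wrong expectation, but cannot predict the fraction, and I would not drop the DPA work on this result. I would measure the same supernatants by terbium fluorescence, which is far more selective for DPA, using a phosphate-free buffer and spiking some mutant extract with DPA to confirm that it is detected.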